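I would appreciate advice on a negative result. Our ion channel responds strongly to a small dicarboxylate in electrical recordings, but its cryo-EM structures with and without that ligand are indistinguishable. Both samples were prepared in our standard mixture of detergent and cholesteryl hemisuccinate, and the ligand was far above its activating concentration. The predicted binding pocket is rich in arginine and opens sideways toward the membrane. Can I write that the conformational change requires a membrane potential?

That claim is premature, because both samples contain a possible ligand mimic. Cholesteryl hemisuccinate (CHS) can reach a pocket like yours from the micelle and place its succinate against the arginines, apparently favoring a lipid-blocked pore. Its local concentration is high enough that excess ligand may not displace it.

Check your maps for a sterol leading into the pocket. Then repeat the preparation, leaving CHS out of every buffer, including the extraction buffer, and changing nothing else. Collect both a ligand-free and a ligand-containing dataset.

Sort old and new particles equally thoroughly, without symmetry, using a mask over the pore and its side openings. Look for classes that lose lipid density, even if the backbone hardly moves. They may be a minority that disappears in the average. Test any new ligand contacts by mutation and patch clamp.

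This mechanism has support from just one channel, so your comparison is the real test. If removal makes no difference, pursue bilayers and voltage. Meanwhile, write, "No ligand-dependent change was detected in the presence of CHS."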